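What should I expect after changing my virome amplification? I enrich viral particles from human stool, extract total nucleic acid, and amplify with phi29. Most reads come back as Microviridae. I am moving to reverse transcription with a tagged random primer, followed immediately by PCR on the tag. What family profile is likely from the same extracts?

Expect a similar or somewhat higher Microviridae share. Omitting second-strand synthesis does not exclude single-stranded DNA, probably because reverse transcriptase copies it and unremoved primer tags the opposite end during PCR. To estimate the maximum carryover, multiply the primer's reverse transcription concentration by the fraction of the PCR volume that you transfer. A few tenths of a micromolar is a working concentration.

Findings vary among labs, so try both protocols on a few matched extracts. Agreement could reflect a shared bias, so measure actual abundance by quantitative PCR on unamplified material.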